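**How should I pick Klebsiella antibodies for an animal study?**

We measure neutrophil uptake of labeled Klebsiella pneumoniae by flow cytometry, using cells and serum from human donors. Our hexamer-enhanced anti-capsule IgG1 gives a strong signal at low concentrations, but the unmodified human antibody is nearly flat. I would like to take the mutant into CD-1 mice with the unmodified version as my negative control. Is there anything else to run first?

**Best answer:** Repeat the titration with 2.5% CD-1 serum as the complement source before you assign any groups. Keep your human neutrophils. Mouse complement has a reputation for weakness, but this amount can support uptake.

An unmodified IgG1 that does almost nothing with human complement may be active with mouse complement. Your intended negative control could therefore protect the animals, leaving a much smaller difference than you planned for.

Confirm equal binding, then run both antibodies in twofold steps from 8 µg/mL, with 2.5% human serum depleted of IgG and IgM alongside. For each serum, include no antibody, an irrelevant IgG1, and both candidates with serum heated for 30 minutes at 56°C. Heating should remove complement-dependent uptake.

Within each serum, divide the wild-type concentration by the mutant concentration that gives the same raw fluorescence. If that ratio falls in mouse serum, expect a more modest benefit in vivo, although the mutant may still win.

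Support for this comes from a single pneumococcal antibody and its variants. Check it for Klebsiella by giving the parent at both the mutant's dose and three times that dose.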